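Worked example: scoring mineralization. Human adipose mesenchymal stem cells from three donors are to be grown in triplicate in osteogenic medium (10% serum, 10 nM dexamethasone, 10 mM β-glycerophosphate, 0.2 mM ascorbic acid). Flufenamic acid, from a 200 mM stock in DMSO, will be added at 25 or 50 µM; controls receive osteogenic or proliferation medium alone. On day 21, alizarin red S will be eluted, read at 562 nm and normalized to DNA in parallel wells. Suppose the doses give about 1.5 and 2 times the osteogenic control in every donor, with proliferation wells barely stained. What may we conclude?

I first ask what the treated wells receive that the osteogenic controls don't. Besides flufenamic acid there is DMSO, which can influence differentiation, and because it rises with the dose, the dose response alone can't separate the two. But the dilutions are 8,000-fold and 4,000-fold, giving 0.0125% and 0.025% DMSO. That is well below the customary 0.1%, and appreciable effects on differentiation generally need several tenths of a percent or more. This trace would have to double mineral deposition in all three donors, which I find implausible. A matched vehicle would be tidy in a future run, but its absence doesn't change my reading.

Next I wonder whether the stain reflects nonspecific calcium phosphate deposition, which 10 mM β-glycerophosphate can encourage. The pale proliferation wells can't settle that, since they lack the phosphate source. However, treated and osteogenic control wells share the same calcium, serum and β-glycerophosphate, and 50 µM drug is too little to bind or precipitate much of the roughly 2 mM calcium. The difference is most likely mediated by the cells, although alizarin red can't tell me whether the mineral is organized like bone.

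I also consider the denominator. Normalizing to DNA could create a twofold rise with no extra mineral, but only if the drug halved the DNA recovered. Nothing given suggests that, and such a loss would be obvious in the DNA readings already collected.

I conclude that flufenamic acid at 25 and 50 µM increases mineralization per unit DNA in a dose-dependent way, by about 1.5-fold and twofold at day 21, in cells from these three donors in osteogenic medium. This supports enhanced osteogenic differentiation in culture. It doesn't establish the mechanism, or show that the drug would act without the osteogenic supplements.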